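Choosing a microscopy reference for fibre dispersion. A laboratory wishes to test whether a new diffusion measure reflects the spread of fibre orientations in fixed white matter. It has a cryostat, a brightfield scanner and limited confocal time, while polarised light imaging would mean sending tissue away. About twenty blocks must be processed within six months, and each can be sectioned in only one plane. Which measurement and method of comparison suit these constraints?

Use structure tensor analysis of myelin-stained cryostat sections, about 10 to 20 µm thick, scanned in brightfield at 0.5 µm per pixel or finer. Cut each block parallel to its main fibre direction, chosen from the MRI, and photograph the block face to aid registration.

Pool orientations over areas matching the MRI voxels. Because sections show only in-plane spread, project the MRI orientation distribution into that plane and calculate the same dispersion statistic for both. If the measure is only a scalar, compare ranks where fibres lie in plane. Also regress the measure on dispersion and myelin area fraction together, using the same sections. Dispersed regions often have less myelin, so a measure of density can appear to track spread. Bootstrap by specimen for confidence intervals.

Reserve confocal time for stacks from three or four blocks to estimate the missed through-plane spread. Polarised light imaging is worth outsourcing mainly if staining fails, since it averages orientations within each pixel.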